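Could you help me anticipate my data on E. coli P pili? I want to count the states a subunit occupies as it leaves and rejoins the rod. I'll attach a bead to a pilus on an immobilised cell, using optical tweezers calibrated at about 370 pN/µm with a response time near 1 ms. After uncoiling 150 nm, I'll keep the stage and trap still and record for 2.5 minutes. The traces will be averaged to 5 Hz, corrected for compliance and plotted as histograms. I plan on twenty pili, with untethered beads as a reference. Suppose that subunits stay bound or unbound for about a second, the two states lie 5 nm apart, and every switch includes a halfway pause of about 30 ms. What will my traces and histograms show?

I'll start with what the trap can see. At 0.37 pN/nm, thermal motion is roughly 3.3 nm. With a 1 ms response, averaging for 200 ms cuts that to about 0.3 nm, so 5 nm steps should stand out, even if pilus compliance shrinks the bead's movement somewhat.

But what else does that averaging do? A 30 ms pause fills only 15% of one bin, which also contains the states before and after it. A switch with a pause therefore gives one in-between point, much as an instantaneous switch would. With about one switch per second, roughly a fifth of the points will straddle a transition, and their values will spread across the gap. The true halfway occupancy of about 3% disappears into that spread.

Then I wonder about the physical setup. Holding the trap still means each opening lowers the force by up to 1.9 pN, favouring rebinding. That confines the rod to a few neighbouring levels without erasing the steps. The bead and cell attachments also add compliance and can creep, while laser heating can cause drift that untethered beads won't fully report. A few nanometres over 2.5 minutes would smear the peaks, but that would be visible in the traces and manageable with shorter segments.

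So I expect traces that hop about once a second between levels 5 nm apart, and histograms with two main peaks, a low bridge between them and no halfway peak. Any extra peaks at 5 nm spacing would reflect neighbouring subunits. You would count two states per subunit when there are three. I'd save the raw data at several kilohertz, then align transitions or fit two-state and three-state hidden Markov models. Noise over 30 ms is roughly 0.9 nm against a 2.5 nm half-step, so individual pauses will be marginal, but pooled transitions should reveal them.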